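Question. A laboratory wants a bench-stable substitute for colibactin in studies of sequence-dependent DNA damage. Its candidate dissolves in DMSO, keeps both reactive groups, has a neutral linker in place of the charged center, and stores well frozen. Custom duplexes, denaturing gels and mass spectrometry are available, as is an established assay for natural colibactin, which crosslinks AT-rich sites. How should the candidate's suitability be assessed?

Model answer. The candidate preserves the parts that react but alters a part that chooses where. A recognition group can both attract a molecule to one site and bar it from others. Deleting it then handicaps the old favourite while helping its rivals, and nothing makes those changes stop at a tie.

Colibactin's cationic center is probably drawn to the electronegative AT-rich minor groove and obstructed by guanine amino groups. Testing only the native site could therefore make an active candidate look inert.

The preference can actually reverse, with GC-centered sites crosslinked well and the native site barely touched. The evidence rests on one analog and does not isolate the linker as the cause, so test directly. Make matched duplexes with one candidate site each, substituting GC pairs singly and doubly at central, reacting and flanking positions. Run both agents, at the same pH where possible, each at an exposure that leaves its best substrate unsaturated. Rank crosslinked fractions within each agent, and map the reacting bases. Accept the substitute only if rankings and reaction sites agree, including where colibactin fails.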